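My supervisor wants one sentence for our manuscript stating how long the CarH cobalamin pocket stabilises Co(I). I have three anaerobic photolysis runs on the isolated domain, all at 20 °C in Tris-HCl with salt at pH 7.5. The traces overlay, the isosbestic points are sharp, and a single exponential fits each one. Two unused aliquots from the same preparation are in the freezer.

What do these tidy curves establish? They show a reproducible conversion, but a reaction promoted by the solution would look equally tidy. All three runs contain Tris, and CarH keeps Co(I) longer in phosphate. Crediting this timescale to the pocket would undersell the protein.

The spare aliquots should therefore go towards a buffer comparison. I will desalt one thoroughly into 50 mM sodium phosphate and 100 mM NaCl at pH 7.5, and put the other through the same handling in Tris. Ionic strength, pH, temperature, oxygen removal and light dose must agree.

I will check that 475 nm rises as 388 nm falls, fit A(t) = A∞ + ΔA·exp(−kt), and take ln(2)/k for each. There is no established conversion factor, so I cannot just rescale the old number. If phosphate slows the loss, adding Tris back at several concentrations will test the connection.

My sentence will give both half-lives with their conditions and say that the protein can sustain Co(I) for at least the phosphate lifetime.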